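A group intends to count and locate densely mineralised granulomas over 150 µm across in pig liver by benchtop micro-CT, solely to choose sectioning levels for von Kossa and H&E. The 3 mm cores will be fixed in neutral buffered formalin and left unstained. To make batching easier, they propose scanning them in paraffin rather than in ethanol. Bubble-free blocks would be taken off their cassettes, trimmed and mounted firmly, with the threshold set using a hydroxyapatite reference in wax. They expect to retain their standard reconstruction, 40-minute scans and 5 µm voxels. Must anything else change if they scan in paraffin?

At 5 µm voxels, a 150 µm granuloma spans thirty voxels, and dense mineral attenuates X-rays far more strongly than liver, ethanol or paraffin. Wax and ethanol are both weak absorbers, so exchanging one for the other around a 3 mm core should make little difference to transmission, particularly with the block trimmed and the cassette removed.

If I saw a bright focus in one of these scans, what else could it be? Bubbles and cracks can create bright edges, but the blocks are bubble-free, and a thin fringe beside a dark gap would not resemble a solid object of this size. There is no contrast stain to pool and no heavy metal in the fixative. A threshold carried over from ethanol might misclassify borderline voxels, but theirs is being set with hydroxyapatite in wax. Mineral outside a granuloma would appear in either medium, and the histology will identify it.

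If instead a core looked empty, I would consider whether the mineral had dissolved or been blurred away. Neutral buffered formalin avoids the acidity that would decalcify it, and routine dehydration and embedding leave dense deposits in place. The tissue would have to undergo that processing before von Kossa anyway. Movement over 40 minutes is limited by firm mounting, and ordinary benchtop scanning should keep the wax well below its melting point. Even a few voxels of drift would not hide a target this large. Unstained soft tissue may show little detail, but faint or unmineralised lesions are not what they are counting.

That leaves position. Processing shrinks liver, but scanning after embedding records the deposits in the geometry that will actually reach the microtome. For choosing sectioning levels, this is an advantage over scanning in ethanol, and they are not trying to recover dimensions in fresh tissue.

Nothing else needs to change. They can scan in paraffin as proposed, keeping their reconstruction, scan time and voxel size.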